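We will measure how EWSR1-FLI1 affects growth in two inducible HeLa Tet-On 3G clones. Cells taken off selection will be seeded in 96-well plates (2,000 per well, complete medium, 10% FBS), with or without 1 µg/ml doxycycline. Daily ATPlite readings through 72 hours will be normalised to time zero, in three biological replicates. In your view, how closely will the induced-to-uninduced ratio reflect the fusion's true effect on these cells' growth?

The induced wells receive doxycycline as well as the fusion, so I start with what else the drug does. It inhibits mitochondrial translation, and 1 µg/ml can nudge cells towards glycolysis, affecting both proliferation and ATP per cell. Strong growth inhibition generally takes several to ten times more, though, and HeLa cells in complete medium maintain ATP well through glycolysis. My rough estimate is an effect between nothing and 10 to 15% by 72 hours. Both clones would share it, so it could explain a ratio of 0.9 but hardly one of 0.6.

Next I consider the serum, which can contain tetracyclines that induce the supposedly uninduced wells and pull the ratio towards one. This would require appreciable fusion expression. Tet-On 3G has low background, so with tetracycline-tested serum or a clean uninduced immunoblot I would dismiss it. Removing selection affects both arms equally, and three days is too short for much loss of an integrated construct.

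Finally, ATPlite reports cell number multiplied by ATP per cell. With roughly daily doubling, 2,000 cells become about 16,000 to 30,000, depending on when time zero falls. That is within the assay's range and at most approaching confluence. Time-zero normalisation corrects seeding differences, though not a later change in cell size. I have no particular reason to expect such a change to rival a substantial difference in cell number.

I therefore expect the ratio to reflect the fusion's effect on net viable growth reasonably closely, within roughly 10 to 15%, and most informatively at 48 to 72 hours, once the protein has accumulated. It will combine slower division with any cell death. I would attribute a substantial change in both clones to the fusion. If the difference is small, I would run parental Tet-On 3G cells with and without doxycycline before assigning it.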